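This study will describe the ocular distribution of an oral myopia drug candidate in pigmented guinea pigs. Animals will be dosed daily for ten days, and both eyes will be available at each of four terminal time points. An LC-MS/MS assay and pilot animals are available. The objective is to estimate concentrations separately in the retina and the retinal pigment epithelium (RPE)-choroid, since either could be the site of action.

Eyes are usually dissected fresh or frozen, which tends to leave pigment on the retina and overstates retinal levels of melanin-binding drugs. With a hundredfold concentration difference, 1% carryover gives a twofold error. We will therefore fix the eyes briefly to improve separation. The conditions below come from rats, so pilot animals will establish suitable timing and volumes.

1. We will select the extraction solvent by incubating 1 µM drug with 1 mg/mL melanin for two hours, centrifuging, and measuring recovery from the pellet. Candidates will include ethanol:water (4:1) with and without 100 mM ammonium hydroxide.
2. Immediately after euthanasia, we will sample fluids in situ to avoid globe collapse. About 10 µL of aqueous will be drawn with a 30G syringe, and about 6 µL of vitreous by glass capillary through a 20G puncture 2 mm behind the limbus. Both will be frozen.
3. Each enucleated, trimmed eye will spend 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature. This is the critical step, as underfixed tissue stays soft and overfixed tissue breaks.
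4. We will blot the eye, cut around the limbus, remove the cornea, iris-ciliary body and lens, quarter the cup and clear residual vitreous.
5. The retina will be freed at the optic nerve and ora serrata, lifted and picked clean, with heavily contaminated pieces discarded. RPE-choroid will be peeled from the sclera without ciliary remnants. Each tissue will be weighed, extracted and assayed.
6. Histology will verify separation, because melanin absorbance misses contamination below about 1%.

Before the main study, dosed pilot animals will each provide one fixed and one fresh eye, with retina, RPE-choroid and sclera kept together. Recovery will be 100 × fixed/fresh concentration, judged against left-right variation in the unfixed fluids. We expect modest loss at most, but supporting evidence is narrow, and pooled recovery cannot exclude retinal loss or redistribution. Any reactivity with formaldehyde will require separate validation.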